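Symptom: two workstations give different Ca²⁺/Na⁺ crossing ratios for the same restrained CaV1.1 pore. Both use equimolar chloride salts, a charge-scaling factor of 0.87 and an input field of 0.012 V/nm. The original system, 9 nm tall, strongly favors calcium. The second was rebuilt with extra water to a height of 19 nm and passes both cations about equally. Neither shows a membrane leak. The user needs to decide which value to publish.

Rerun the taller system at the original effective voltage before comparing ratios. Because V = fELz (scaling factor × field × box height), identical field settings produced about 94 and 198 mV. That difference can erase simulated CaV1 selectivity, although the mechanism remains uncertain. Lower the taller box's field to 0.0057 V/nm, make up for slower crossings with longer runs and replicates, and check that the ratios agree within counting uncertainty. Publish physiological selectivity only from runs at about 100 mV or less, and label the 198 mV result separately.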